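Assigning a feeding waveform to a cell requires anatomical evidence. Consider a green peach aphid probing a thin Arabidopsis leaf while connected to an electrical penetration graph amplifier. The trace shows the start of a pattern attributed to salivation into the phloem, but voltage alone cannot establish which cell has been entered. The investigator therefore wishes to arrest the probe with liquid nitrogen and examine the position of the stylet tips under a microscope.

The leaf should be positioned with the aphid suspended below it, and the nitrogen poured onto the upper surface during recording. Direct pouring, though seemingly quicker, tends to dislodge the insect and withdraw its stylets. The intervening blade protects against this.

Only about one attempt in two or three leaves stylets embedded even so. For N specimens, allow at least 2N to 3N freezes, with a margin for dissection losses. The practice rests on experience with thin melon leaves. Thicker organs may freeze too slowly, so retention and tissue preservation should be compared first.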